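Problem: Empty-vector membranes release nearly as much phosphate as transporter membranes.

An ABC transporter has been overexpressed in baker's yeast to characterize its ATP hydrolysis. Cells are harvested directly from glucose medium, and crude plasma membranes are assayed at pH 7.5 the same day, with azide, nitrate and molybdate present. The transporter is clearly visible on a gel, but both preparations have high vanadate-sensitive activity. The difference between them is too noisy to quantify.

Likely cause: The proton pump Pma1 is highly active in fresh membranes from fed cells. Vanadate inhibits both pump and transporter, so it cannot distinguish them.

Remedy: Suppress Pma1 through handling. Starvation cuts its activity by roughly four fifths and frozen storage by roughly half. Applying both can bring it below detection, even in glycerol.

1. Hold transporter and empty-vector cells in ice-cold water for one hour before lysis.
2. Prepare membranes, store them at −20 °C for 4–10 days, and thaw once.
3. Match storage times closely, since the transporter may itself lose about 15–50% of its activity.
4. Subtract the empty-vector rate from the transporter rate.

Check: Continued vanadate sensitivity in the control does not show that Pma1 survived, because all of it may be oligomycin-sensitive background. Test control membranes separately with 400 µM vanadate and 40 µM oligomycin. If both remove the same amount of activity within scatter, Pma1 is undetectable, though not necessarily completely inactive.

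Support for this treatment comes from one strain lineage. More Pma1 activity may remain at −80 °C or near pH 6, so compare fresh and thawed portions yourself.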